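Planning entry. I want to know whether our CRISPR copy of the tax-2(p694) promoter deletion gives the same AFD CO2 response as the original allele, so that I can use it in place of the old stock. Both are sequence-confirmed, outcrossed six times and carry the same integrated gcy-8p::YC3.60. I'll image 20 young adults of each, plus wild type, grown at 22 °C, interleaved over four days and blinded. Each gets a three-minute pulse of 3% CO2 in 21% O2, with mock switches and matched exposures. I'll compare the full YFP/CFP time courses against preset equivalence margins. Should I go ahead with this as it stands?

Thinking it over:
Does my comparison depend on how much tax-2 function p694 leaves in AFD? A promoter deletion need not act as a null, and its sequence cannot tell me what response survives. That comes only from limited experimental evidence, in which p694 appears to lose the initial dip but shows an enhanced late rise, which a true null lacks. If I were asking whether AFD needs TAX-2, I would have to image a null alongside it, score each phase separately and allow for the null's dim gcy-8 sensor.

I am only asking whether two versions of the same deletion behave alike, so any residual function is part of what the copy should reproduce. Both are sequence-confirmed, outcrossed and carry the same integrant. Full time courses will expose a difference in any phase, wild type and mock switches check the rig, and preset margins stop noise from passing as agreement.

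I will go ahead as written, and switch stocks for this assay if the traces agree within those margins.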